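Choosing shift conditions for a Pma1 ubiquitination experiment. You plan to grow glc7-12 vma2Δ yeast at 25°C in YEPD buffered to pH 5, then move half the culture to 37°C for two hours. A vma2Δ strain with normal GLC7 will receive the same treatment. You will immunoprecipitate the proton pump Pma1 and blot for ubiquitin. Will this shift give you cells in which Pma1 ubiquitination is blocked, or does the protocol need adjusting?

Buffered medium causes trouble when an experiment assumes that a temperature-sensitive single mutant will stop growing. On pH 5 rich medium, glc7-12 and rsp5-1 grow at 37°C, so a growth experiment calls for comparing buffered and unbuffered plates before treating that temperature as restrictive.

Here the strain is the glc7-12 vma2Δ double mutant, and the measurement is Pma1 ubiquitination itself. Two hours at 37°C blocks both ubiquitination and internalization of Pma1 in this strain, even at pH 5. The ordinary shift is appropriate.

1. Grow the double mutant and the vma2Δ control to mid-log phase at 25°C in the same batch of pH 5 YEPD.

2. Divide each culture in two. Leave one half at 25°C and put the other in a shaking water bath at 37°C. Match the flasks and volumes so that both strains warm at the same rate.

3. After two hours, harvest equal amounts of cells from all four cultures. Work quickly, so that shifted cells do not linger at room temperature.

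4. Lyse the cells in cold buffer containing protease inhibitors and a deubiquitinase inhibitor such as N-ethylmaleimide. Solubilize the membranes and immunoprecipitate Pma1 by your usual procedure.

5. Warm the samples gently in loading buffer, because boiling can aggregate Pma1. Run them together and probe for both ubiquitin and Pma1.

6. Divide each ubiquitin signal by the amount of Pma1 recovered. Compare the shifted double mutant with its own 25°C sample and with the shifted vma2Δ control. That control separates the effect of the allele from the effect of heat alone.

Keep the pH 5 medium and carry out the two-hour shift at 37°C as planned.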